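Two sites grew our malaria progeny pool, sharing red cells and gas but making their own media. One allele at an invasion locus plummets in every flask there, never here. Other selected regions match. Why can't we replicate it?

The likeliest explanation is that the allele's fitness depends on the medium, and I would first ask whether one site uses human serum and the other AlbuMAX. In P. falciparum, an invasion ligand defect can cost little in AlbuMAX and a great deal in serum. The mechanism is unknown, and your allele could respond in either direction. Loss in every flask argues against drift, and the matching regions suggest that both experiments worked.

The causes worth considering, in order, are these:

1. The media differ. Compare supplement type, concentration, lot and heat inactivation, followed by RPMI formulation, hypoxanthine and pH after gassing. Serum components can affect invasion, and serum from malaria-exposed donors may contain allele-specific antibodies. The fix is a shared recipe and supplement lot.

2. Handling changes the demands on invasion. Shaking, haematocrit, synchronisation and red cell storage time can all matter, even with the same donor. Compare what people actually do at the bench and match it.

3. The starting pools differ. Separate thaws or expansions can change which clones carry the allele, so it may be falling with an unfit background there. Compare day-zero frequencies across the genome, and restart from matched vials if they disagree.

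4. The allele is being miscounted. Invasion genes are often polymorphic or have close paralogues, which makes mapping unreliable. Run both datasets through one pipeline and check the flanking markers, which should also shift under real selection.

Do the two data checks first, since they need no new cultures. Then swap complete media and grow the same pool in both media at both sites, with three flasks each. Sample at day zero and every four days for two to three weeks, or as long as the original drop took. Amplicon sequencing of this locus and one region selected at both sites is enough.

If the loss follows the medium, exchange one component at a time, starting with the supplement, for example 10% non-immune human serum against 0.5% AlbuMAX II in the same RPMI base. If that explains it, report the allele's fitness in each, since either alone would mislead. If the loss stays with the site, test handling using competitions between several progeny clones carrying each allele. Ask the other site to set aside its current supplement lot now, before it runs out.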